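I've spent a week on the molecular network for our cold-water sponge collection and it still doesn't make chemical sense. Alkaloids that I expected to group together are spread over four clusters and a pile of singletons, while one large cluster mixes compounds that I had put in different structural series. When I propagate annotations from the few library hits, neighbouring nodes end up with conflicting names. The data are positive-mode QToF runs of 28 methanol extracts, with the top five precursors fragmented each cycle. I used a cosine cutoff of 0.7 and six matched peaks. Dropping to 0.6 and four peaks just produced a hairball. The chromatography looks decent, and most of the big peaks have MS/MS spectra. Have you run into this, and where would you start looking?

This is common with alkaloids, and I'd first suspect uninformative spectra. Return to 0.7 and six peaks, then inspect mirror plots for a few wrongly split and wrongly joined pairs.

1. Mostly surviving precursor means too little fragmentation, typical of fused aromatics. Rerun a pooled extract at 20, 40 and 60 eV.
2. Matches built on weak or ubiquitous peaks suggest noise. Raise the noise threshold and remove blank features.
3. Several ions within the isolation window mean mixed spectra. Narrow it to about 1.3 m/z.
4. Nodes that coelute exactly suggest in-source fragments, adducts or bromine isotopologues. Group them in MZmine and use feature-based networking.

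If clean, rich spectra still split, substitution may be changing the fragmentation, so group by diagnostic ions and UV instead. Verify the library hits before propagating names.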